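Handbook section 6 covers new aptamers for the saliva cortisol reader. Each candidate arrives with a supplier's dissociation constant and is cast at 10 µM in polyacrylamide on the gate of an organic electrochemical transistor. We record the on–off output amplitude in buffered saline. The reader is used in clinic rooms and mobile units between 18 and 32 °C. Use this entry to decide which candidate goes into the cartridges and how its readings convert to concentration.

1. Cast at least three gels per candidate, plus matched nonspecific DNA gels to reveal background effects. Neutral cortisol can signal in these dilute, salty gels, evidently through capacitance.
2. Run them at controlled gel temperatures of 18, 21, 25, 30, 32 and 35 °C. A single temperature misleads because the signal can vanish or invert while binding continues, probably because the DNA refolds differently.
3. Stabilize the blank ΔV₀ at every setting, since baselines also move. Add ascending cortisol doses for 15 minutes each.
4. Record R = ΔV − ΔV₀ with its sign, because absolute values hide reversals.
5. Fit responses clearly above the controls to R = Rmax·c/(KD + c), where c is free cortisol and KD is apparent.
6. Assign polarity at each temperature, and sample more closely around any zero crossing. Use calorimetry there to learn whether binding survives.
7. Accept a candidate that stays strong with one sign from 18 to 32 °C. Otherwise, thermostat the cartridge away from its null.

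Few aptamers have been characterized this way and some may never reverse, so measure every new one.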